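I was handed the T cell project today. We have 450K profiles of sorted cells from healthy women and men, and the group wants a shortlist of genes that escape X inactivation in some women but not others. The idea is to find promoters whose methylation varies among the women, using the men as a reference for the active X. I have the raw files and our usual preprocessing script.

Differences between women are my signal, and a variant under a probe could produce just such a difference. The shortlist therefore depends on whether our polymorphism filter reaches X.

Our script loads both Chen 2013 files. The cross-reactive one covers X and Y, but the polymorphic one flags neither. Its large overall removal rate tells me nothing about my chromosome.

I'll start by joining candidate lists to the manifest and tallying distinct probes by chromosome. Then I'll take a recent annotation with X entries, ideally covering the last five bases and extension site. With minor allele frequency above 1%, about 150–180 X probes should go. Zero would mean that X is still unfiltered.

I'll tally cross-reactive removals separately and consider excluding repeats and cancer-testis promoters, as the latter tend to be methylated regardless of inactivation. Candidates in retained repeats or the X-transposed region get an alignment check.

No list settles which probes are really affected, so I'll inspect the finalists' intensities. The shortlist will go out with reference versions, thresholds and losses per chromosome.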